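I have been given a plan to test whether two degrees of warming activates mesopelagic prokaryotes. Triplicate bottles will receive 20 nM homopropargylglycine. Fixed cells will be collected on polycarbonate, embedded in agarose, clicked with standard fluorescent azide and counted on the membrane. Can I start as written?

The plan bathes a supposedly inert material in a reagent, and extensive surfaces often keep some of what touches them. Cotton used to collect fish mucus lowers protein readings, probably for that reason, however consistently it is used.

My cotton is the agarose, except that I image the solid, so retained dye would add glow. Whether or not that is the mechanism, embedding first roughly doubles background. I could miss newly awakened, faint cells and dismiss a warming effect.

I will click unembedded wedges for 30 minutes with 5–10 µM picolyl azide, since standard azide loses about half the positives through poorer chemistry. Any embedding will follow three washes. Then I will transfer cells to slides coated with 3% gelatine, cutting background about threefold.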